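A microbiologist would naturally assume that more biofilm means clearly more stain per well. But the dissolved stain comes from both a ring at the air surface and a film on the bottom. When oxygen-free respiration thickens mainly the film, a heavy ring can conceal it. Any total can bury a change in one contributor.

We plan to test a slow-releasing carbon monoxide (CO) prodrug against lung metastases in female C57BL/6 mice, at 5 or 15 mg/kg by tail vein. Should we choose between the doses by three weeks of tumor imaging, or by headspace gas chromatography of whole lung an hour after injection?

The chromatograph also sums two sources, and the steady one can drown out the other.

| Biofilm well | Mouse lung |
|---|---|
| Heavy ring | Endogenous CO, about 8–9 pmol/mg |
| Responsive film | Brief addition from the prodrug |
| Dissolved stain | Total CO |

An effective dose can leave lung CO apparently unchanged, probably for this reason. You could reject it and dose higher than necessary. Unlike ring and film, the two pools cannot be inspected separately in this assay.

Choose imaging, and do not require a rise in tissue CO. Start with about six mice per group, compare each dose with its matched CO-depleted product, and image weekly. Check tolerability in healthy mice. Decide beforehand to advance the lowest tolerated dose that slows growth by a worthwhile amount, with a 95% confidence interval that excludes no effect.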